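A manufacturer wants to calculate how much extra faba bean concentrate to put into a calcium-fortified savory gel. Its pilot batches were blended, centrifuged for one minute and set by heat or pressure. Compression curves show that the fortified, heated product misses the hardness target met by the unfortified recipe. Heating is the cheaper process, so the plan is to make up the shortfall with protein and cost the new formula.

The calculation assumes that lost hardness means lost network strength. Follow how the reading arises to see whether that holds.

Blending introduces air, which leaves only if bubbles can move. Calcium can build a weak gel, and a storage modulus, G′, of just tens of pascals can hold bubbles through brief centrifugation. Heat then merges them into voids, whereas pressure shrinks them. Under large compression, voids start cracks.

Schematically, hardness is H = N × D, where N is the hardness of flawless material and D falls below one as defects grow. Comparing fortified with unfortified gel gives H/H₀ = (N/N₀) × (D/D₀). One measured ratio cannot determine two unknowns.

Two further observations are therefore needed. Measure the set gels' G′ within the linear strain range at one frequency, since it generally responds less to voids. Then photograph cut sections to assess defects. These separate the factors only qualitatively, and coarse aggregation may also contribute.

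If G′ holds while voids grow, try degassing before adding calcium and remeasure hardness before buying protein. If G′ also falls and the sections are solid, testing and costing extra concentrate is justified.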